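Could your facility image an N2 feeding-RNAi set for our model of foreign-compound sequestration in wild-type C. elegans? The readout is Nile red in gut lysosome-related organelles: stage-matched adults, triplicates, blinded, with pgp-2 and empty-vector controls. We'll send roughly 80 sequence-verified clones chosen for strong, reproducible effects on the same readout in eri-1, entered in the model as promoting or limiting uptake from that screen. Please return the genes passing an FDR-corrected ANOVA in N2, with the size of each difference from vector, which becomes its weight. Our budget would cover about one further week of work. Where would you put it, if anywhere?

The clones are sequence-verified and already have reproducible effects, so confirming their identity or repeating the original screen would add little. Stage matching and blinding address developmental and scoring bias, while pgp-2 shows whether feeding RNAi can alter the readout. Nile red is a poor measure of fat in live worms, but that objection does not apply when accumulation in lysosome-related organelles is itself the subject.

Knockdown may be weaker in N2 than in eri-1, so some real effects could miss significance. The intestine responds well to feeding RNAi, however, and these clones were selected for strong effects. That supports proceeding, with the weights understood as effects of knockdown.

The more consequential issue is how the two datasets are joined. Each gene gets its direction from eri-1, but its admission and weight from N2. An ANOVA detects a difference in either direction, and the size of that difference does not say which way it went. A clone that lowers staining in eri-1 but raises it in N2 would thus appear confirmed and enter the model as promoting uptake, possibly with a large weight, when the wild-type evidence says the opposite.

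Agreement cannot simply be assumed. Loss of eri-1 alters endogenous small-RNA regulation as well as RNAi sensitivity, and partial and severe depletion can affect feeding or organelle function differently. Reversals may be uncommon, but reproducibility within eri-1 does not exclude them, and one well-behaved control cannot speak for 80 genes.

Detecting them requires no additional imaging. The facility should run the set as proposed and return signed differences from vector, compared with the eri-1 direction for every significant gene. Reduced staining on knockdown means the gene promotes accumulation, and increased staining means it limits it. If all directions agree, leave the extra week unspent. If any disagree, use it to repeat only those clones in both strains side by side, assigning the N2 direction and weight where the N2 effect holds and omitting those where it does not.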